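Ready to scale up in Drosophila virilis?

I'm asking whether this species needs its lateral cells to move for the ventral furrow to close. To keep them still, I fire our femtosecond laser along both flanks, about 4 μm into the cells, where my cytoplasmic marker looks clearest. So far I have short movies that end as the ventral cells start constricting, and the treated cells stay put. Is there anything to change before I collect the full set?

Your 4 μm offset is what stands out. In D. melanogaster, focusing 2–5 μm into the tissue gives a temporary tether: it resists, comes loose, and lets movement return toward normal. To hold cells throughout invagination, aim right where their apical surface meets the vitelline membrane, and keep refocusing along each lengthwise row.

Your movies probably can't tell the difference, because lateral cells in melanogaster hardly move that early anyway. If your tethers later fail and the furrow closes, you might mistake that for a species difference.

For starting values, try 40 ms exposures at 1,030 nm and 50 MHz, with about 200 mW filling the back aperture of a 1.1 NA water objective. Film until invagination would be complete and draw kymographs across both rows. If either starts travelling ventrally, stop treating it as fixed from that frame, and revisit your depth first.

The depth guidance is unquantified bench experience, so recalibrate it for virilis. Check every embryo, too, since tissue can rip away from a well-placed site.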